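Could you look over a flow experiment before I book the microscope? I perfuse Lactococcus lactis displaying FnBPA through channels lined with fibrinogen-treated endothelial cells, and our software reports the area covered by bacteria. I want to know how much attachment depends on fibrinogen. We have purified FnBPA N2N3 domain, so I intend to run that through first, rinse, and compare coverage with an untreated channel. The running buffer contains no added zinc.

Make ClfA N2N3 your main blocker, since it binds the same site on fibrinogen. FnBPA promotes bacterial accumulation, so its domain might cover fibrinogen while catching passing bacteria through their own FnBPA. Coverage could then stay level even if fibrinogen matters greatly. Leaving out zinc is no guarantee against this.

Prepare four channels with buffer, ClfA N2N3, FnBPA N2N3, and a related domain that cannot bind fibrinogen. Start each protein at 6 µM for 40 minutes at room temperature, rinse, and perfuse at equal shear. Use empty-vector bacteria for background, and repeat with three independent cell preparations.

Calculate 100 × treated coverage / buffer coverage for each preparation. Save the images and score the fraction of bacteria in clumps, blinded, because area alone conceals aggregation.

A drop with ClfA but not the nonbinding domain supports a role for fibrinogen. Steady coverage with new clumps after FnBPA pretreatment suggests bridging. That mechanism is unproven, so check whether a channel coated only with the domain captures FnBPA-positive bacteria while letting empty-vector bacteria pass.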